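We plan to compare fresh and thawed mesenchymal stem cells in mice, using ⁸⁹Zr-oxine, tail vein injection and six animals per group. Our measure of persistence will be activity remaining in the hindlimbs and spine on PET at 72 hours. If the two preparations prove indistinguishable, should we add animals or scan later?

First consider that you are judging survival by something that doesn't die. A tag that outlasts its bearer conceals losses, just as fungal nuclei stay green after a fluorescently tagged protein has been degraded.

Your dead cells will release zirconium, which settles in the very bones you measure. A preparation that dies sooner could look equally persistent, and waiting only allows more deposition.

Try deferoxamine next. Extra controls can identify this background, but chelation removes most of it, seemingly without taking label from live cells. Give 50 mg/kg intramuscularly 30 minutes before the cells and three times daily until scanning, keeping an unchelated comparison group. Confirm any difference with a viability readout, since engulfed debris may still hold label.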